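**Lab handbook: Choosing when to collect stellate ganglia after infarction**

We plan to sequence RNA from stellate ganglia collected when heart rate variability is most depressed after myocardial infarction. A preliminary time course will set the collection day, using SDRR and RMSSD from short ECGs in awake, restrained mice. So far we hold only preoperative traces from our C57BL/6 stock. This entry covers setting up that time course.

1. **Plan around C57BL/6 × 129/Sv F1 mice of both sexes, aged three to six months.** Restrained C57BL/6 mice vary so little that their curve would probably be flat, leaving noise to pick the day. Hybrids begin three- to fourfold higher and lose about 60–80% after infarction.
2. **Verify the baseline on our rig.** Reports conflict, so require severalfold higher values than our stock in ten-minute recordings after identical acclimatisation.
3. **Record before and ten minutes after intraperitoneal atropine, 0.5 mg/kg, plus propranolol, 1 mg/kg.** Loss of the strain difference shows that it is autonomic. RMSSD falls in either strain, so that alone is uninformative.
4. **Size groups from the pilot variance, assuming a smaller decline.** The evidence for the full effect is thin.
5. **Allow 2.5 males or two females per infarcted survivor.** Roughly half will be lost.
6. **Choose among days 3, 7, 14 and 28 by the variability deficit relative to shams.** Day 1 reflects surgery and buprenorphine, and heart rate alone can hide autonomic change.
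7. **Sequence the same background.** The timing may not transfer between strains.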